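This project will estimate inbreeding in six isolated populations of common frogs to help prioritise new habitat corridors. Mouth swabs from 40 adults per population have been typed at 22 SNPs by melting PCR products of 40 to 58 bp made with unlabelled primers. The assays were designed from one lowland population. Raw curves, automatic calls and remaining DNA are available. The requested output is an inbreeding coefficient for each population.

Coefficients calculated straight from the automatic calls could mistake missed heterozygotes for inbreeding. A local variant beneath either primer, including its 5' end, can handicap one chromosome during amplification and push the curve toward the other allele's homozygote. Genotypes will therefore be validated first.

1. Within each population, we will review normalised and derivative curves for more than one heterozygote shape. Unusual samples will be rerun and held back if they persist.
2. For each flagged marker, external primers will be used to sequence about 500 bp in an atypical heterozygote, a typical heterozygote and a homozygote. This checks the primer sites directly, as the 5' effect is only modestly documented.
3. Assays with variable primer sites will be replaced in all populations. Deleting only ambiguous calls would selectively remove heterozygotes and preserve the bias.
4. Retained assays will be replicated and each curve group sampled for sequencing in every population, including apparent homozygotes that could conceal total dropout.

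We will then calculate F = 1 - Ho/He, where Ho and He are observed and expected heterozygosity averaged over validated markers.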